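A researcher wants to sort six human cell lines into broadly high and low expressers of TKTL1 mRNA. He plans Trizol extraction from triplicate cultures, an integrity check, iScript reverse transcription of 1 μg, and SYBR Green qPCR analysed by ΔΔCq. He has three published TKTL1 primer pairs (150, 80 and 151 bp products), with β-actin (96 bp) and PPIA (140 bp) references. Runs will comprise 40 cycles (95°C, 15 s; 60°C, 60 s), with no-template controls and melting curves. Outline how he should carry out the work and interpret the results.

Trizol should recover TKTL1 and reference messages alike, but some genomic DNA can follow them into the PCR, and no-template controls won't reveal it. Traces could make a negative line look weakly positive, though they are unlikely to make it look high. DNase treatment and no-RT controls settle that.

After reverse transcription, each primer pair counts only transcripts containing its sites, so splice variants could be missed, or the related TKT and TKTL2 sequences amplified. This would have to distort results severalfold across three pairs to misclassify a line, which is unlikely. A quick primer alignment and product check will suffice.

He can proceed as planned, reverse transcribing 1 μg of intact RNA per culture and running all five assays. He should confirm single products and comparable efficiencies of roughly 90 to 110%, and check that β-actin and PPIA track together. For each TKTL1 pair separately, he should subtract the mean reference Cq, then the ΔCq of a clearly expressing calibrator line, and calculate 2^−ΔΔCq. Lines consistently several cycles earlier are high expressers. Signals beyond roughly 35 cycles or near no-RT levels should be reported as low or undetected, without precise fold changes. The three pairs should broadly agree, and a discordant one should be investigated before combining results.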